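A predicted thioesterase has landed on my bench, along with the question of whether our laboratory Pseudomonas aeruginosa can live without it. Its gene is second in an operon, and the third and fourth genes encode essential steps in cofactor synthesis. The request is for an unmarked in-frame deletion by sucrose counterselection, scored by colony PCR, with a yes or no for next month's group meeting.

What would I say if every colony were wild type? I couldn't say "essential." Ahead of essential genes, a dispensable gene can refuse an in-frame deletion and still accept a resistance cassette pointing along the operon, as lbcA does in strain PAK. That is uncounted bench experience at a single locus, so for my gene it's a possibility, but one extra plasmid covers it.

I therefore need a second sacB construct, with co-oriented aacC1 between roughly 0.5 kb flanks. I'll resolve both kinds of integrant together without gentamicin, plate on LB with 10% sucrose, and genotype about 50 segregants apiece.

Should the clean deletion appear, I'll check expression of the cofactor genes and use it. Failing that, the retained cassette is the first thing to try, verified by colony PCR and loss of the vector marker. A viable replacement answers the question, although I can't blame any growth defect on the thioesterase until its gene alone rescues it.

I'm ordering primers for both alleles today.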